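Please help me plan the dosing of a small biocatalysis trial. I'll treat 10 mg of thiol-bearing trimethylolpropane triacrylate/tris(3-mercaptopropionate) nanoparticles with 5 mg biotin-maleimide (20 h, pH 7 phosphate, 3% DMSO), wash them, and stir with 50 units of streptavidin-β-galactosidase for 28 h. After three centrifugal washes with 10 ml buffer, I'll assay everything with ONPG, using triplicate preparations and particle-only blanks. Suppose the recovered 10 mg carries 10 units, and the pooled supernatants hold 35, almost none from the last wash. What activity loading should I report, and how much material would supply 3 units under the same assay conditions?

Your activity balance is reassuring. Of the 50 units offered, 10 are on the particles and 35 are in the supernatants, so you have accounted for 90%. The missing 5 units could reflect inactivation during stirring, handling losses or a lower turnover of the bound enzyme. They do not enter the loading, because you measured the particles directly. Calculating it by subtraction would give 15 units and overstate what you can use.

Some enzyme may be adsorbed to the polymer instead of being held through biotin and streptavidin, and it could even be a sizeable share. That would matter if you claimed specific attachment, for which you would need a control with biotin-blocked conjugate or unbiotinylated particles. It does not change the dose, since a unit measured on the particles is a unit however it is attached.

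Free enzyme carried over in the pellet could make the loading misleading, but it would have to contribute a unit or so to matter. With almost nothing in the third wash, the small volume left in the pellet cannot supply that much. Light scattering by the particles is covered by your particle-only blanks, provided they contain the same concentration of material.

Report an apparent loading of 1.0 unit per mg of recovered particles, stating the ONPG concentration, pH and temperature. This corresponds to 20% of the offered activity being recovered on the particles. You need 3 mg to supply 3 units under the same assay conditions, which is most easily dispensed as 30% of the well-mixed preparation, for example 0.30 ml of a 10 mg/ml suspension.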